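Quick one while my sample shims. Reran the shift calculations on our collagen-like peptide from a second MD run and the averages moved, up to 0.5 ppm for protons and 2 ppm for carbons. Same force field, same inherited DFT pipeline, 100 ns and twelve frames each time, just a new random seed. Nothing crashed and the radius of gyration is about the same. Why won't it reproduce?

Twelve frames is probably just too few. Carbon shifts can scatter by several ppm between snapshots as bonds vibrate and hydrogen bonds shift. With a standard deviation of 2.5 ppm, two twelve-frame averages typically differ by 1 ppm, so a worst case of 2 is unsurprising. The same goes for protons, especially amides.

You can check with the outputs you have. Pool all 24 frames and repeatedly split them at random into two sets of twelve. If those differ as much as your runs do, frame noise explains it. Use 100 to 200 evenly spaced, equilibrated frames per run, which cuts the noise three to four times. If the pipeline uses raw snapshots, a short optimisation with torsions restrained also helps the carbons.

If it keeps explicit waters, each frame freezes a different arrangement, adding scatter. Continuum solvent alone may reduce that, though amide proton shifts will come out too low. It doesn't always help, so rerun a few frames without waters and compare the spread.

If the real runs differ more than the random splits, particularly at neighbouring residues, they probably sampled different conformations. Radius of gyration misses local changes, so compare proline puckers, backbone torsions and end fraying. The fix then is pooling three to five independent runs, with enhanced sampling if populations still disagree.

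Before queuing anything, diff one input from each batch to confirm that solvent selection and settings match, and check that no peptide is split across the periodic boundary.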